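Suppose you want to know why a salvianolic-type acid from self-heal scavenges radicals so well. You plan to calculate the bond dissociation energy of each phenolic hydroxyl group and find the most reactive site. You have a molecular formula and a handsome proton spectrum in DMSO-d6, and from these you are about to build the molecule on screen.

Those energies depend on the rings you draw, and that spectrum tells you only the fewest C–H protons you could have. Aromatic and oxymethine lines can smear into nothing beside perfectly sharp ones, tempting you to put a substituent where a hydrogen belongs. So before computing, add a few microlitres of D2O and count again, watching for new peaks. If anything is still unaccounted for, collect HSQC and HMBC warm, at roughly 328 K. Few examples are documented, so check your final count against the formula. Then decide the substitution and build your model.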